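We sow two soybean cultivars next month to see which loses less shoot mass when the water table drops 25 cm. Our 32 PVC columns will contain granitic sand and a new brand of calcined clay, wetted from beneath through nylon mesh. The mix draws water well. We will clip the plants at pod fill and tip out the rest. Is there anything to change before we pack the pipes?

Yes, slip an open-bottomed polyethylene sleeve into each pipe, including any borders. Although you are discarding the roots, bare pipes can make soybean stunted and shallow-rooted, undermining even your controls. This effect is unexplained and known from one system only, but keep the sleeves unless replicated lined and unlined pipes give you similar shoot mass and rooting depth.

Also postpone the main sowing until soybean has reached maturity in good health in the new brand. Clay that draws water well can nevertheless bring necrotic spots and early death.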